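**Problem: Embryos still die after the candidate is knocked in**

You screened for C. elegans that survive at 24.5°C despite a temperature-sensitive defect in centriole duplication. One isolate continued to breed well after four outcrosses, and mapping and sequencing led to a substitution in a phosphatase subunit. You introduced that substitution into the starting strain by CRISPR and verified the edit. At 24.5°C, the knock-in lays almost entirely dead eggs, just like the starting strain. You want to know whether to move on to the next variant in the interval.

The usual response is to discard a candidate that fails at the screening temperature, but this can throw away a real suppressor. The screen selected an entire genome, and variants that assist survival can persist through outcrossing. Without them, your substitution may improve centriole duplication yet leave embryos short of what they need to hatch.

**Remedy: Repeat the assay slightly cooler.** As little as half a degree can expose the rescue.

1. Test the starting strain at 24.5°C and downward in 0.5°C steps until a few embryos hatch. Near this point, a modest gain in function should produce extra survivors. There is no established offset to borrow, so measure it.
2. Revert the substitution in the isolate, introduce it into wild type, and obtain an independent knock-in.
3. Before scoring these lines, commit to testing 24.5°C, the threshold you found, and each step between. Report them all.
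4. Include the starting strain and the isolate in every run. Keep a probe beside the plates, and hold the stage and length of the shift constant.
5. Calculate hatched eggs divided by eggs laid for each mother, and compare strains at the same temperature.
6. If the substitution lowers hatching in wild type, use the product of the single-mutant viabilities as your baseline. Values of 0.15 and 0.80 would predict 0.12 without interaction.

**Reading the outcome:** Knock-ins that are rescued only on cooler plates carry a partial suppressor. Better hatching in the isolate suggests help from its background, although it does not identify the helpers. If reversion removes rescue, the isolate needs the substitution. Check centriole duplication by microscopy where you can. Move to the next variant only if reversion has no effect and the knock-ins fail even near the parental threshold.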